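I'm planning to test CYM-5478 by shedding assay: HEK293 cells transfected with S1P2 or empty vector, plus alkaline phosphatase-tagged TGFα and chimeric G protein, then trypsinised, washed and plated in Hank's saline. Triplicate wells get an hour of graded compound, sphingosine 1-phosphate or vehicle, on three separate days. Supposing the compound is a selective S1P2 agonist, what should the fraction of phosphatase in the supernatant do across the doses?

The shedding assay was developed in HEK293 cells transiently expressing a receptor, tagged TGFα and, where needed, chimeric G proteins. It relies on the receptor signalling through Gq or G12/13 to endogenous ADAM17, which releases the phosphatase from the surface. This experiment has those properties: the host is the same, and S1P2 couples well to G12/13, with the chimera providing another route. Washing and plating in Hank's saline also removes serum sphingosine 1-phosphate, which would otherwise raise the baseline.

Overexpression is a possible concern, because spare receptors can make a partial agonist look full and shift its curve to lower concentrations. That could appreciably affect potency and efficacy relative to native tissue. However, amplification still requires the compound to activate the receptor, and agonism is the premise here. It limits extrapolation to natural expression levels without changing the predicted curve.

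HEK293 cells also carry endogenous sphingosine 1-phosphate receptors, so empty-vector wells may respond somewhat, particularly to the natural ligand. This background would have to approach the assay's ceiling to conceal the effect of transfected S1P2, which is unlikely, and the empty-vector wells measure it directly.

The fraction of phosphatase in the supernatant should therefore rise sigmoidally with log concentration of CYM-5478 in S1P2-transfected cells, starting at the vehicle baseline and reaching a plateau if the doses extend high enough. As a rough guide, release might climb from around 10% to a few tens of percent, well short of complete shedding. Empty-vector cells should stay flat or rise only slightly, while sphingosine 1-phosphate should give a clear positive-control curve, whose maximum the compound need not match. Calculate supernatant activity over supernatant plus cell activity, subtract the vehicle value for each transfection, and fit the EC50 and maximum. That result would show S1P2 agonism, while demonstrating selectivity would require testing the other four subtypes.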